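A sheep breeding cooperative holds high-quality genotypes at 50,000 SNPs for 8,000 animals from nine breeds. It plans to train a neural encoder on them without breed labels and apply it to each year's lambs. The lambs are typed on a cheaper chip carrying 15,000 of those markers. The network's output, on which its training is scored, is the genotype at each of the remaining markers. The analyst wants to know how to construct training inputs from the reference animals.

Masking is a weak augmentation when a contrastive encoder must match two views of one individual, possibly because exact visible calls act as an identifying fingerprint. Unflagged allele flips are the better choice there. This network, however, is scored on predicting absent genotypes. There are no views to match, so ordinary masking is appropriate.

The recipe follows from how a lamb's record is produced. Let g be its full genotype and S the markers on the cheap chip. Apart from rare errors, the chip reports g exactly within S and nothing elsewhere. We want P(g_j | g_S) for each marker j outside S. Hiding those markers in a reference sheep gives just such an input, with known answers.

Therefore, keep S, encode everything else as missing, and drop a few additional calls at the chip's usual failure rate. Minimize −Σ log P(g_j | visible calls) over the hidden markers. Heavy flipping would only damage the local linkage information that these predictions need.

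Validate on withheld sheep masked the same way, reporting the squared correlation between predicted and true allele counts by breed and allele frequency.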